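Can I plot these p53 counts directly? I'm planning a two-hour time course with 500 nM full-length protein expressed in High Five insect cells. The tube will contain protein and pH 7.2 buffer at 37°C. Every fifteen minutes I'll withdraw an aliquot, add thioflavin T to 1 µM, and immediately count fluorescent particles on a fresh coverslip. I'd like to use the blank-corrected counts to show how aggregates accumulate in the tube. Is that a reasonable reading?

Yes, that is a reasonable reading. The trouble with ThT and this kind of p53 arises when the protein assembles in 10 or 20 µM dye, as it might in a live movie using a dose borrowed from a plate assay. Less aggregation is detected under those conditions, and you end up underestimating it.

In your design, the protein meets the dye only after leaving the tube, just before you look. Even if ThT can hinder growth, it cannot have influenced assembly that took place before it was added. A heavy dose added at the end could still conceal particles, but you are staining at 1 µM, which reveals individual aggregates at your protein concentration. Neither concern applies, and there is no need for an extra reaction grown without dye, since your tube already is one.

Keep the aliquot volume, the delay before imaging, the exposure and the counting threshold constant, as you would in any time course. Then subtract your blank and plot the counts against withdrawal time as planned.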